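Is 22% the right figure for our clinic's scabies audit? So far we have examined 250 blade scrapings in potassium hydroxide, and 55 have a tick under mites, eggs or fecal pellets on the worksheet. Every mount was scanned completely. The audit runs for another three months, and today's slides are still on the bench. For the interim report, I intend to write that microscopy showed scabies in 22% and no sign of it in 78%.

That depends on what your readers did with cut mites and hatched shells, so ask them first. These are often present without any whole mite or egg, and a complete scan does not help if they are taken for dirt. If everyone consistently ticked them as mites or eggs, keep 22%. Otherwise, proceed as follows.

Save today's slides and any others that remain readable. Go through reference images with the readers, then reread at 100× using a five-column worksheet, which you should keep for the rest of the audit.

The two new columns matter most. Under mite fragments go loose legs, pieces carrying mouthparts, and body pieces without mouthparts, sometimes recognisable only by a long bristle or several spines. Under eggshell fragments go shells hinged open like a V, single halves resembling boats, thin slivers and ragged scraps. Those last two are easily confused with artefacts, so take a photograph and obtain a second reading while you have the slide.

For the existing columns, a mite requires mouthparts and most of the body within one field, and an egg requires a whole shell. Pellets must be in piles, confirmed by two experienced readers when they are the only finding.

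For slides read this way, divide those with any accepted feature by the total examined. Repeat using just the original columns, and subtract to show what fragments add. Also show how far the rate drops when slivers or scraps alone do not qualify.

For the records you cannot revisit, write: "Mites, eggs or fecal pellets were recorded in 55 of 250 slides (22%), a lower bound on microscopically confirmable scabies. The other 195 had none of these three recorded. Fragments were not recorded separately."

Perhaps up to a third of positives go missing this way, but the evidence is too narrow to adjust your 55. Your remaining months will give a local estimate. Even under the new scheme, a negative slide cannot exclude infestation.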